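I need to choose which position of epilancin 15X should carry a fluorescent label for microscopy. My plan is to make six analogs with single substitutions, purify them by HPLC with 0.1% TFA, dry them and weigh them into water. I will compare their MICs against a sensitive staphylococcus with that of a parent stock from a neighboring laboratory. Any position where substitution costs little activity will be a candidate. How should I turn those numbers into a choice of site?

Your choice will be sound only if all seven peptides are prepared alike, and they should all be exchanged into the chloride form. A TFA-purified epilancin that is simply dried and dissolved looks much less potent than one repeatedly lyophilized from HCl, probably owing to residual trifluoroacetate. If your neighbors exchange their stock and you do not, harmless substitutions could look damaging. The benefit is established for the parent and is the best bet for your analogs.

Purify some parent alongside them, and set aside four to five days for the following work.

1. Add enough water to each pool of fractions for it to freeze well, and lyophilize it.
2. Dissolve each solid in 2 mM HCl, beginning with 3 mL per mg. Much stronger acid can damage the dehydroamino acids.
3. Freeze the solutions in liquid nitrogen and lyophilize them overnight.
4. Carry out steps 2 and 3 at least two more times, giving every peptide the same number of rounds.
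5. Take up each product in sterile water and measure its concentration. Earlier weights no longer apply, because the salt has changed and transfers lose material.
6. Verify each intact mass by mass spectrometry. If you intend to describe the samples as free of trifluoroacetate, also check them by fluorine NMR or ion chromatography.
7. Run replicate MICs together against the same strain, using twofold dilutions from 20 to about 0.01 µM.

Expect the parent to inhibit a sensitive staphylococcus at less than about 1 µM. A single substitution can shift the MIC more than tenfold, so a weak analog does not by itself point to a faulty exchange.

Finally, divide each analog's MIC by that of the parent you processed with it. Take the position with the lowest reproducible ratio forward for labeling.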